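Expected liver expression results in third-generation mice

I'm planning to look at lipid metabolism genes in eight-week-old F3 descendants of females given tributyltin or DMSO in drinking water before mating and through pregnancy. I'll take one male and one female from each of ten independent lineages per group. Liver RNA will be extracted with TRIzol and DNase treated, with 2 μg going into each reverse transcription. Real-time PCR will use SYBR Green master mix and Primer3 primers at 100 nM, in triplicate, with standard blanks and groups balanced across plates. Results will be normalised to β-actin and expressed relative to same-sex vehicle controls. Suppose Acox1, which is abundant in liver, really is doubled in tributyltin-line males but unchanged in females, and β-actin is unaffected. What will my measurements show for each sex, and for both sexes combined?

Let's start with what a doubling looks like on the instrument. With efficient amplification, twice as much Acox1 template crosses the threshold one cycle earlier. Since β-actin is unaffected, we get a ΔΔCt of about −1 in males and zero in females.

Now we should ask whether all that fluorescence is Acox1, because SYBR Green also reports primer dimers and off-target products. To pull a true twofold change down to 1.5-fold, we would need a constant background equivalent to the entire control signal. Here we have an abundant transcript that should cross the threshold early, while dimers usually emerge much later, and 100 nM primers discourage their formation. DNase treatment limits genomic products too. Background on that scale is therefore unlikely, and the blanks and a melt curve would ordinarily reveal it.

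We might also wonder whether the modest primer concentration reduces efficiency. If each cycle multiplies the product by 1.9, a doubling shifts Ct by about 1.08 cycles, which we would report as roughly 2.1-fold when assuming perfect efficiency. That leaves our interpretation intact.

So we should see tributyltin-line males at about twice their vehicle controls, with Acox1 appearing about one cycle earlier after normalisation, and females at about the same level as their controls. With equal numbers of each sex, each expressed against same-sex controls, the combined result will be about 1.5-fold if we average individual fold changes, or about 1.4-fold if we average ΔΔCt values and then convert. The pooled tributyltin group will also have a wider spread, because it mixes animals centred on two with animals centred on one. We should report the sexes separately, with the treatment-by-sex interaction, since the pooled value dilutes a male-specific doubling.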